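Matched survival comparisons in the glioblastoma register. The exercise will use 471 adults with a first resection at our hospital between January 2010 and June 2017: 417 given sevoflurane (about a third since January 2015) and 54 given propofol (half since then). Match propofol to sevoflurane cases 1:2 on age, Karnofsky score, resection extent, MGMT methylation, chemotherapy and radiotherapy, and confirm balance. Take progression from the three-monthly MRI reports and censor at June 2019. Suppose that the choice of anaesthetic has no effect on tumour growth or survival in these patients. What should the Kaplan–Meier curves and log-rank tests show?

The propofol and sevoflurane curves should run close together for both progression-free and overall survival, and the log-rank tests should most likely be non-significant. The hazard ratios should be near 1, with confidence intervals that include it. Each test still has about a one-in-twenty chance of giving p < 0.05 by chance.

Matching gives 54 propofol and 108 sevoflurane patients who are balanced on the main prognostic factors. With no anaesthetic effect, they should progress and die at similar rates. Both groups follow the same MRI schedule, so the progression curves will tend to fall in steps at the same three-month intervals. Everyone has at least two years of potential follow-up, which is longer than typical median survival in glioblastoma, so most events will have been observed.

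Year of surgery was not matched, and propofol cases are somewhat more recent, which raises the question of whether improving care could favour them. The imbalance is modest, however, at a half against about a third, or roughly 17 percentage points. Even if treatment from 2015 onwards had cut the hazard by a generous 20%, the resulting hazard ratio between the groups would be roughly 0.96. Standard treatment changed little over this period, and gains from more complete resection or greater use of chemoradiotherapy are largely absorbed by the matching. The shorter follow-up of recent patients is handled by censoring.

A shift of that size is far smaller than the sampling error. With roughly 130–145 deaths, the 95% confidence interval around a hazard ratio of 1 would run from about 0.7 to 1.4. The curves may drift apart or cross in the tails, where few patients remain at risk, and this needs no special explanation. The register should show no detectable survival difference between the two anaesthetics.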